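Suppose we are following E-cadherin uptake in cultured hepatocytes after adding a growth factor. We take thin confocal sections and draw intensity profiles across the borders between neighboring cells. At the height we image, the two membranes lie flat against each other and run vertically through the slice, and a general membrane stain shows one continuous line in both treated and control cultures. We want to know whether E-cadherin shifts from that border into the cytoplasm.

Had these lines crossed bile canaliculi, I would distrust their centers, since a thin slice might hit microvilli or open lumen. We would then measure at the flanking tight junctions. Here, however, the membranes are pressed together, so the center of every profile contains membrane. The ordinary ratio will do. Subtract background, center a fixed narrow window on the membrane stain, and divide its mean E-cadherin intensity by that of the nearby cytoplasm. Compare independent cultures, and read a decrease as a shift away from the border.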